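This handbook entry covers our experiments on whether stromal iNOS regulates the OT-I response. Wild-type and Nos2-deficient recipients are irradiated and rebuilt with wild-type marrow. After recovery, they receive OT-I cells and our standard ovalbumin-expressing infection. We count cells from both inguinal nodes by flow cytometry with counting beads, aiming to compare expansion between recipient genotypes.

1. Include unirradiated mice of both genotypes and, ideally, both hosts given knockout marrow. These reveal whether transplantation changes the phenotype.
2. Leave some mice uninfected in every group. Each needs its own baseline, because irradiated knockouts can lose lymphocyte trapping that intact knockouts retain. This rests on little evidence, so test it here.
3. Take nodes at a piloted early time, and blood and spleen later, because effectors emigrate. Record total, bystander and OT-I cells.
4. **Assess swelling first.** Divide each group's infected geometric mean by its uninfected geometric mean, for total cells and then bystanders. Estimate the group-by-infection interaction on log counts, with confidence intervals. Poor recruitment can reverse the apparent effect on expansion.
5. Compare OT-I numbers only when swelling is similar. Matching increases in knockout hosts and intact knockouts implicate radioresistant cells, which are not exclusively stromal.
6. Record "unresolved" if a ratio stays near one while controls swell, since frequencies cannot correct unequal priming. Consider conditional deletion, which avoids irradiation.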